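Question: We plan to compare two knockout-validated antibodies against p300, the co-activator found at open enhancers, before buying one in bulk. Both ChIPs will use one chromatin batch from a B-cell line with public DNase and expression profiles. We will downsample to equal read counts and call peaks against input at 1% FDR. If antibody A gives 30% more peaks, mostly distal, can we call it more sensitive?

Best answer: Most people would ask about sequencing depth, but your downsampling takes care of that.

My concern is that you are scoring a detector by how many detections it makes. Passing a significance cutoff doesn't guarantee confirmation, so a longer list can mean either more discoveries or more mistakes.

With proteins like yours, upwards of a quarter of significant peaks can sit in closed chromatin, for reasons not understood. Most are distal, like your supposed extras, and the modest evidence available says that they seldom validate. You could end up buying the worse antibody.

Compare only peaks that overlap your line's DNase-sensitive regions. Trim both sets to their best 250 bp windows, apply the same overlap rule, and note the fraction each loses, since heavy loss can signal a weak antibody. Then run qPCR in two independent ChIPs on 10 to 15 random regions each from kept peaks, dropped peaks and open regions without peaks. Call A more sensitive only if its lead survives filtering and its kept peaks commonly reach twofold enrichment.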